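A single alanine, replacing the glutamine just before a cleavage site, is supposed to protect a protein from a plant virus NIa protease. Sometimes the fragments appear anyway, probably because the enzyme now finds an acceptable site one residue upstream.

A tenfold dilution is similarly supposed to end radioactive labelling of trypanosome proteins. Some lines keep incorporating label, possibly from stores inside the cell, so transport seems slower than it is. Each intervention reduces a process that it was assumed to halt.

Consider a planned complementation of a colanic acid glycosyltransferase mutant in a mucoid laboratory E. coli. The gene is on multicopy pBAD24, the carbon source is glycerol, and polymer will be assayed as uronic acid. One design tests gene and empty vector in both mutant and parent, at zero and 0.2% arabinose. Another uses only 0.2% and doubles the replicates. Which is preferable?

Dropping the uninduced cultures presumes that they express nothing. Absence of arabinose, however, may be as incomplete a block as the alanine or the dilution, and a little enzyme can make much polymer. The second design could thus omit the very cultures in which rescue occurs.

Tightening the block would be the wrong remedy here. Leaky expression of one putative Erwinia glycosyltransferase restores exopolysaccharide, whereas standard induction, by an unknown mechanism, reproduces the mutant defect. If the E. coli enzyme behaves similarly, extra replicates would only reinforce a false rejection.

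The first design checks this. Keep it glucose-free, harvest at comparable growth phase, and normalise to density. Assess the uninduced cultures first, accepting reproducible rescue as complementation. If the induced gene lowers the parent's yield or slows its growth relative to empty vector, draw no conclusion from failed rescue at 0.2%.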